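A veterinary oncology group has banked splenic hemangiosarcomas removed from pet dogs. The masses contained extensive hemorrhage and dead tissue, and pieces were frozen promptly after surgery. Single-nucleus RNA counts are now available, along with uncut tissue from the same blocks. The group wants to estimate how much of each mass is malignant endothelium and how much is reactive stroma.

A quick analysis could report that these masses are mostly stroma simply because a 5% mitochondrial cutoff deleted their cancer cells.

To see why, suppose a fraction d of malignant nuclei comes from dying tissue. Such tissue can yield mitochondria-rich profiles while its RNA is still informative. If a fraction q of these exceeds the cutoff, and all other nuclei pass, the malignant count is multiplied by 1 − dq. When d and q are both large, most of that population disappears, while stroma from viable areas remains. Sequencing more nuclei cannot repair the bias.

The remedy is to make q small, then identify technical damage by other means.

1. Assess each block's RNA, ideally accepting RIN 7 or higher, and set aside adjoining sections.
2. After ambient RNA correction and doublet removal, require about 500 UMIs and 300 genes, tuned per library.
3. Confirm that the dog reference includes mitochondrial genes, and compute 100 × mitochondrial UMIs / all UMIs. Set the ceiling near 50%, listing for each dog what 5%, 10% and 20% would exclude.
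4. Apply SCTransform, regressing out that percentage. View the clusters before considering integration, since differences between dogs may be real.
5. Give any mitochondria-rich cluster its own label, then subdivide it. Check lineage and proliferation markers, and use inferred copy number to help distinguish malignant from normal endothelium.
6. Look for cleaved caspase-3 staining and a crisply bordered mitochondria-rich territory in spatial transcriptomics. Nuclear isolation cannot have produced either, so they outweigh good RIN alone.
7. Preserve the populations this evidence supports, discard low-complexity clusters of no clear identity, and report composition both including and excluding the mitochondria-rich nuclei.

The ceiling is borrowed from limited human experience, which makes the tissue checks essential in dogs. Healthy spleen and poorly prepared libraries still warrant a tight cutoff.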